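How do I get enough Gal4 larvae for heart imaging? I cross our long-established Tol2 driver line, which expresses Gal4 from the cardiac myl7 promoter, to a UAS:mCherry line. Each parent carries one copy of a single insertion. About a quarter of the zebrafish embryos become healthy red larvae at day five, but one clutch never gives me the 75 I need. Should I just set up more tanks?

Most people would set up more pairs, and that is right here. You need 75 / 0.25 = 300 embryos, so collect about 375 for a margin.

Scaling up fails when a driver such as Gal4-VPR is expressed persistently throughout the body, where it can kill nearly every embryo. Yours is an established line restricted to the heart. One quarter is also just what inheritance predicts from your cross, so nothing suggests that carriers are dying. Keep your driver and sort for red hearts as usual.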